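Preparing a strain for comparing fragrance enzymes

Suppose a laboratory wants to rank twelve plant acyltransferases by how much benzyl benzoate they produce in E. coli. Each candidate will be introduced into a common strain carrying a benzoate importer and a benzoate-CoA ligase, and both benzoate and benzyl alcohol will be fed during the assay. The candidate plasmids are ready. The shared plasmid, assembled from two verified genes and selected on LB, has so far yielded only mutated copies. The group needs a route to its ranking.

The ranking depends on an intact supply plasmid, and enlarging that plasmid may be the quickest way to get one. Background expression, together with benzoate-like traces in yeast extract, can apparently strand CoA in a thioester that E. coli cannot break down. Further colony picking then favors defective plasmids, which could make every candidate look inactive.

Reassemble the importer and ligase with a consuming enzyme on the same backbone. An acyltransferase that needs added benzyl alcohol is a poor choice, because cloning plates lack it. Biphenyl synthase instead frees CoA using native malonyl-CoA. A sluggish enzyme can serve, as only traces need clearing.

Before screening, confirm benzoyl-CoA synthesis. Check import through growth across benzoate concentrations, with and without induction, against an importer-free strain. Then compare all twelve candidates in this one background alongside an empty-vector control, remembering that the synthase competes for some substrate.

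The rescue rests on limited, qualitative evidence. Comparing recovery of the smaller plasmid on rich and defined agar offers a check on its proposed cause.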